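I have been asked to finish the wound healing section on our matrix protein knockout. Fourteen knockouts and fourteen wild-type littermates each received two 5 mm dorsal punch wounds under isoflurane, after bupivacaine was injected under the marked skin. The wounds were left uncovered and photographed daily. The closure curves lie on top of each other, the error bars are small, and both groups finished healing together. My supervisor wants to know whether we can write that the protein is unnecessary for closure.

The injection stops me from writing that. Both genotypes received bupivacaine, but it only cancels out if it affects them equally. It can slow early closure for days after the numbness fades, removing the advantage that wild types would otherwise have. The wounds may still finish on schedule. Adding mice under this protocol would just measure a possibly masked difference more precisely.

What I need most is the same comparison without the drug. The evidence for masking is narrow and findings vary between labs, so I have to check it in our animals.

I will randomise mice of each genotype to bupivacaine or saline and run all four groups concurrently. First I will agree on alternative pain relief with our vet and give it to every group, remembering that systemic analgesics can influence healing too.

For each wound, I will calculate f(t), the area on day t divided by the area on day 0. Summing [f(t) + f(t+1)]/2 over daily intervals gives the area under the curve (AUC). Days 0–5 get their own analysis, and I will average each mouse's two wounds so that it counts once.

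My main estimate is (knockout − wild type) with saline minus (knockout − wild type) with bupivacaine, with its confidence interval. Pilot variance will set the group sizes for that contrast. If the drug slows the wild types and narrows the genotype gap, that indicates masking.

I will also check the protein's expression in our strain and test a second background before generalising, since a deficit can depend on strain. The protein is extracellular, so I can confirm any deficit by applying protein and vehicle to paired knockout wounds.

For now, my draft will read: "No difference was detected under local bupivacaine. This drug may mask a difference, and the gene's contribution remains unresolved."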